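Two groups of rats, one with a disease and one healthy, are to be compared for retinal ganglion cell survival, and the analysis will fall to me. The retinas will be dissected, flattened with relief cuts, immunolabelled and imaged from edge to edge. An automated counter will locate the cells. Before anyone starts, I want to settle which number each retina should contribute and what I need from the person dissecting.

Cells per unit area sounds as though it takes care of size, but it averages crowded inner retina with a sparse fringe. The less fringe a mount includes, the higher it scores. In ZDF and lean rats, excluding the outer 30% raises the mean by close to a fifth. For another disease the benefit of matching regions is unproven, but that is where I'll begin.

From the dissector I need a mark at the superior pole. I also want areas plotted by group and rims scored blind. Complete mounts of similar size can keep the simple average. Smaller ones with the ora serrata intact suggest small eyes or shrinkage, and then I'd use totals.

With uneven coverage, I'll take the disc as the origin and sort pixels into rings 1 µm wide. Ordering each ring by angle from superior and removing blanks closes the cuts. Then I'll find the area that all mounts possess. Each retina will contribute its mean density within that area, with its whole-mount figure in the next column.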